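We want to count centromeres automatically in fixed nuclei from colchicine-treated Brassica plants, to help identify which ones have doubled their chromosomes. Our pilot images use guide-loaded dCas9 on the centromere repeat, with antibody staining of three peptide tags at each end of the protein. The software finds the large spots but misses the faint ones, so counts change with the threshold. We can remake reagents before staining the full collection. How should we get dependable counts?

Brighten the spots before tuning the software. Remake dCas9 with six ALFA tags per end, and stain with minibody (anti-ALFA nanobody fused to rabbit Fc) followed by fluorescent anti-rabbit antibody. Signal scales almost proportionally between three and twelve total tags, so expect about twice what three per end provides. Twelve per end would weaken labelling and increase background, and inserting short linkers brings no measurable benefit. This guidance rests on one plant repeat, so check counts in known diploids, alongside a no-guide control, before scoring the collection.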